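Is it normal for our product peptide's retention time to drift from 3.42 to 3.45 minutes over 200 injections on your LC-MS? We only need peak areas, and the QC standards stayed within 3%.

Yes, that's normal. A shift of 0.03 minutes is about two seconds, or less than 1%, which is good stability over 200 injections. With your QC standards within 3%, you can use the peak areas as they are, and nothing needs rerunning.

Small drifts like this usually come from slight changes in mobile phase composition, column temperature or the column surface as samples pass through. Just check that the peak sits comfortably inside your integration window and any scheduled MS acquisition window, which you can see by overlaying the first and last QC injections.

For the next batch, keep the same method and the usual routine:

- Make enough mobile phase for the whole run, and keep the bottles capped.
- Start with three to five conditioning injections, then run a QC every 10 to 20 samples.
- Allow about 0.3 minutes either side of the peak in a scheduled acquisition window, so drift cannot clip it.

It would be worth investigating if the retention time moved by more than about 0.1 minutes within a batch, the peak broadened or split, the back pressure climbed steadily, or the QCs left your acceptance range. In that case, start with fresh mobile phase and a column wash, then replace the guard column if one is fitted.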